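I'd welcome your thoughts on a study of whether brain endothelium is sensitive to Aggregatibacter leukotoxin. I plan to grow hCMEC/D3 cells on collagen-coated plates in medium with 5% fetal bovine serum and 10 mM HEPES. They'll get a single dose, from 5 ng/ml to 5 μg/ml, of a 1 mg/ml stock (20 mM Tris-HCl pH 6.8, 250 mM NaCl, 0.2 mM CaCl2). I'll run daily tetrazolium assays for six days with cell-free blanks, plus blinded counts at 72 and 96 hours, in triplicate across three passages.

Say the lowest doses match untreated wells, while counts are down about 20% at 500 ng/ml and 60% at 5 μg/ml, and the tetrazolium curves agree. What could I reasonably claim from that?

Tetrazolium colour reflects the total reducing activity in a well, so I could get less signal from fewer cells or from slower metabolism. The blanks cover chemical background, and the matching counts tell me there really are fewer cells. Neither readout separates death from detachment or slower division.

If the toxin did nothing, could its storage buffer give this pattern? It rises with dose, and untreated wells lack it. But the top dose is a 1:200 dilution, contributing 0.1 mM Tris, 1.25 mM NaCl and 1 µM calcium. That changes osmolarity by less than 1%, and 10 mM HEPES easily absorbs the pH difference. At 500 ng/ml the additions are ten times smaller. I'd need something like tens of millimolar extra salt or a substantial pH shift to lose 60% of the cells, so buffer alone should look like untreated medium.

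I also wonder about endotoxin accompanying a protein from a Gram-negative organism. Even 1% contamination by mass would give 50 ng/ml at the top dose. That could trigger inflammatory signalling, but human endothelial cells in serum generally tolerate such levels without losses of this size. It seems an unlikely main explanation for a reasonably purified stock. Heated toxin would be a simple way to strengthen the attribution, since leukotoxin is heat-labile and endotoxin largely survives mild heating.

I'd claim that a single exposure to this leukotoxin preparation reduces viable hCMEC/D3 cell numbers dose-dependently, by about 20% at 500 ng/ml and 60% at 5 µg/ml at 72 to 96 hours, with no detectable effect at the lowest doses. That is real sensitivity, with half-reduction roughly in the low µg/ml range, well above what susceptible leukocytes need. It would not yet establish apoptosis, a particular receptor or barrier damage in vivo.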